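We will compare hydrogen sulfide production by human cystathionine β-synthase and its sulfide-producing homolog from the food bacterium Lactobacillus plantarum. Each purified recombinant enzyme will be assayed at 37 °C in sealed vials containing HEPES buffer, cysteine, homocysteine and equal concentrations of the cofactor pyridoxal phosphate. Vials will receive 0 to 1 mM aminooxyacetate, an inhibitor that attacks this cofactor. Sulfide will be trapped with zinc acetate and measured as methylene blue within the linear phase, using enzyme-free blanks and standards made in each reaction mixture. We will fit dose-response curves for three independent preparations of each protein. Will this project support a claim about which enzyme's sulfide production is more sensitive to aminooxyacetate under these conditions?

Aminooxyacetate forms an oxime with pyridoxal phosphate whether the cofactor is inside an enzyme or free in solution. Does the added cofactor therefore spoil the comparison? It will consume some inhibitor and may reactivate some enzyme, shifting the curves toward higher doses. But both proteins face the same cofactor concentration, and at the usual tens of micromolar, a range extending to 1 mM comfortably exceeds it. The midpoints will be apparent values, and any difference in cofactor exchange is part of sensitivity under these conditions, which is all that is being claimed.

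Cysteine and homocysteine also do more than supply sulfur. They compete with the inhibitor for the active site, and the two enzymes may bind them differently. Would that make a ranking false? It would limit a statement about intrinsic inhibitor affinity, but not one about sulfide output in this shared mixture. Free cofactor can also release some sulfide from cysteine without any protein, and the enzyme-free blanks measure that background.

Could the color reaction imitate inhibition? Methylene blue formation requires oxidation by ferric iron, and thiols or a hydroxylamine derivative could interfere with it. Less color at higher inhibitor doses might then look like less enzyme activity. However, standards made in each reaction mixture suffer the same interference, so the conversion to sulfide corrects for it. Sealed vials and zinc trapping limit escape of the gas, and any constant fractional loss cancels when rates are expressed relative to uninhibited enzyme.

What if one enzyme is simply much faster? Measuring within the linear phase keeps substrate depletion from disguising inhibition, and each curve has its own uninhibited reference. Three independent preparations will then show whether the gap between the curves exceeds the variation between batches, including differences in cofactor loading.

None of these concerns undermines the comparison as it is worded. I am confident that the project can support a claim about relative sensitivity under these conditions, and it should go ahead unchanged.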